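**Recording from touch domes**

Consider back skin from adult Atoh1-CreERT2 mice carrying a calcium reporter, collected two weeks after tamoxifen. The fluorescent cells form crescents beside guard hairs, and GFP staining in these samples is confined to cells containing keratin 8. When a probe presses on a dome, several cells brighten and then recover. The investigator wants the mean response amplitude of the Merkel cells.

These recordings can be analyzed in the ordinary way. The same driver calls for caution in adult palate and gingiva, where much of its label can lie in non-Merkel epithelium that is itself sensitive to compression. There, a brightening region does not identify the responding cell type, and VGLUT3-Cre is the better starting point.

Here the tissue is skin, where Atoh1-CreERT2 is reported to be selective, and the keratin 8 stain confirms that selectivity in the actual samples. Neighboring keratinocytes may respond to the probe, but they contain no indicator. Changing drivers is unnecessary.

Align the frames, discard any that lose focus, and subtract background. Draw an outline around each cell body and calculate (F − F0)/F0, where F0 is its resting fluorescence. Take the peak after each press, excluding cells that stay bright indefinitely. Average within each animal at each displacement before averaging across animals, and state whether nonresponding cells were included. The result can be reported as a Merkel cell response amplitude.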